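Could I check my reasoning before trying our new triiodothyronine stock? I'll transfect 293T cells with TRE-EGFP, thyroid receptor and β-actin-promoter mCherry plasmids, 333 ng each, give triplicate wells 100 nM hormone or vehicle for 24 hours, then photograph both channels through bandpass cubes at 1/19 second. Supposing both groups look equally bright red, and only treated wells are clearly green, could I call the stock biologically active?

Yes, that would show that the stock is biologically active. I did wonder whether very bright mCherry could leak into the green image, but bandpass cubes separate those two proteins well. Besides, your vehicle wells are equally red and photographed at the same exposure, so any leak large enough to matter would make them green too. They stay dark, so the green in the treated wells is hormone-induced EGFP. The matching red signal also suggests comparable transfection, and 100 nM for 24 hours is ample for a good stock to activate the receptor. With the triplicates agreeing, I'd go ahead and use it.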